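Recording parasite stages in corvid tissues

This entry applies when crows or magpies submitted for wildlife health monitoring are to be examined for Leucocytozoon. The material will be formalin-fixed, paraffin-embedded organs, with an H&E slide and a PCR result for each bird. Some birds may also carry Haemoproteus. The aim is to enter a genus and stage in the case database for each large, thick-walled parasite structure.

Entering every such structure as a megalomeront risks recording a blood vessel's wall as a parasite capsule. Apparent meronts clustered in vessels can give this appearance in tawny owl brain and kidney with lineage lSTAL5. The examples are very few, and corvids may or may not do the same, so examine the wall whenever no central body (the enlarged host nucleus) is visible.

1. In coinfections, hybridize separate sections with genus-specific probes, because Haemoproteus megalomeronts also have thick walls and lack a central body. Positive controls must label, and the structure should react with one probe. This gives the genus but cannot give the stage.
2. Stain an adjacent section for smooth muscle actin to help identify a vessel. Retrieve in pH 6.0 citrate for 20 minutes at 97 °C and apply clone 1A4 at 1:500. Confirm that normal vessels label. Score only the structure's wall and the layers encircling it, since a neighboring capillary can mislead you.
3. Look for flat to cuboidal lining cells, luminal erythrocytes and branch-like protrusions. Weigh these together with the stain, because ruptured megalomeronts can contain blood and it is not yet known how true megalomeronts stain for actin.
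4. Examine further H&E levels, because one section can miss the central body.

Why can a vessel be mistaken for a megalomeront? On H&E, a vessel wall and a capsule can both appear as a thick eosinophilic ring, and parasites packed inside resemble cytomeres. The absent central body is then easily blamed on the plane of section.

Enter "megalomeront" for a Leucocytozoon structure with a central body within one enlarged host cell. Enter "intravascular cluster consistent with meronts" if it has actin-positive cells in or around its wall, a lining, blood or branches, and no central body. For any other combination, enter a description and "stage undetermined."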